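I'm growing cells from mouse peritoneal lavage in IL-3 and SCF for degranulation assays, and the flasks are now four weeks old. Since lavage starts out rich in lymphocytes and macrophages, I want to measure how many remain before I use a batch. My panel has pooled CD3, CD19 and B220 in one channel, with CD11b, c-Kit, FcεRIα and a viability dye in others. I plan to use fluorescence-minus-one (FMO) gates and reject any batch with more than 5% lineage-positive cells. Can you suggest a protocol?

Take your boundary from an isotype tube, or you may throw away good batches. Your flasks should be mostly mast cells, which bind antibodies nonspecifically, apparently through their granules, and Fc block may not stop them. An FMO shows autofluorescence and spillover but omits the antibodies that stick. In a nearly pure culture, just a tenth of the mast cells crossing that gate would give about twice your rejection limit.

1. For each batch, prepare a full stain, a lineage FMO and an isotype tube. The last contains your entire panel, except that each pooled antibody is replaced by a control matched for isotype, fluorochrome and concentration.
2. Titrate heparin in advance. Choose the lowest dose that brings the isotype signal close to the FMO without dimming lymphocytes in fresh lavage.
3. Incubate all three tubes with that dose alongside Fc block, then stain. Prepare a second isotype tube without heparin.
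4. On live single cells, set the boundary above the dim population in the heparin-treated isotype tube, for example at its 99.5th percentile. If you cannot obtain heparin, still gate on isotypes.
5. Estimate the artifact by subtracting the percentage above the FMO boundary in the FMO tube from the percentage above that same boundary in the isotype tube.
6. Check that the excess events are mainly FcεRIα-positive and decrease with heparin. Otherwise, look into dead cells, excess antibody and compensation.
7. Confirm that fresh lavage lymphocytes clear the new boundary, and give CD11b its own isotype check.
8. Apply your 5% limit using these gates, and report lineage-negative cells with and without FcεRIα separately.

This advice rests on qualitative observations in marrow cultures, and neither the percentile nor the titration is validated. Steps 6 and 7 will tell you whether it holds for your peritoneal cells.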